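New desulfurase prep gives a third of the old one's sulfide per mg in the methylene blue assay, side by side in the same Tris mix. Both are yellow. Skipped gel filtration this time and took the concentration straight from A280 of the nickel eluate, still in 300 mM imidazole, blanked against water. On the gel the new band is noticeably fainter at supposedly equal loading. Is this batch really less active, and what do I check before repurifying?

Probably not. My bet is that you overestimated the concentration and put less enzyme in the assay. Imidazole at 300 mM can add a few tenths to A280, depending on grade, and a water blank counts that as protein. The fainter band points the same way.

I'd check these in order:

1. Read your elution buffer against water and subtract that from the eluate reading, allowing for dilution. If it accounts for about two thirds of the signal, you have explained the whole gap.
2. Measure both preps by Bradford, which tolerates this much imidazole, using the same standards and matching blanks. Avoid BCA here. Alternatively, run the old prep at full, half, one third and one quarter loading beside the new one. A match at one third means their specific activities are about equal.
3. Scan from 240 to 500 nm against the proper buffer. A260/A280 approaching 1 or higher suggests nucleic acid is also inflating the reading. Compare the PLP peak near 390 to 420 nm per mg of protein too, since partly loaded enzyme still looks yellow.

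Then recalculate your existing assay data with the corrected concentrations. If the preps agree within about 20%, carry on with the batch.

If a real gap remains, incubate an aliquot with a fivefold excess of PLP for 30 to 60 minutes on ice in the dark, then spin desalt it into the old prep's buffer. That tops up the cofactor and removes imidazole and free nickel, which can trap sulfide. Measure the concentration again and assay both preps at two enzyme amounts, with fresh DTT and capped tubes, to confirm you are in the linear range.

Only if it is still low would I run gel filtration, looking for aggregate in the void and keeping the dimer peak. Either way, desalt the rest before freezing it, so that your next A280 is trustworthy.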